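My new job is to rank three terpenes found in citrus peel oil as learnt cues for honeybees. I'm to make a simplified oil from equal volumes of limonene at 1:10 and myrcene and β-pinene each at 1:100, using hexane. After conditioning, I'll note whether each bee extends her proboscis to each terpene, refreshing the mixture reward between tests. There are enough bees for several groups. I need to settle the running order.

The ranking has to come from an opening round at 1:1000. There, only the leading ingredient draws about as many bees as the mixture. Once I reach 1:100 and 1:10, all three will, leaving nothing to rank.

If intense odour can release a response from a slight memory, the dilution is what protects me. If the refresher rewards teach bees the lesser ingredients, going early is what counts. I get both by finishing all three weak tests before any stronger one.

I don't want to confuse a faint smell with a poor memory, so another batch must show that each terpene is learnable and distinguishable at 1:1000.

Nor should I call limonene inherently the best cue. The lead goes to whichever of these is most concentrated in training. I'll add groups with each of the others on top, plus an even mixture, where all three drop similarly below the blend at 1:1000.

I'll run 1:1000, 1:100, then 1:10, and rank only terpenes that differ from each other in round one.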